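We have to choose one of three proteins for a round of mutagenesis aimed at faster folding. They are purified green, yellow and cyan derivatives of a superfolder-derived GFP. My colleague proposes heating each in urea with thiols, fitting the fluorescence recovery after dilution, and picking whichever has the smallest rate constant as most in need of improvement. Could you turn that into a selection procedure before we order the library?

The choice depends on whether those smallest constants describe folding. When a superfolder-derived GFP and its green, yellow and cyan derivatives refold from hot urea with thiols, typically 10–20% of the fluorescence that returns does so at each protein's chromophore maturation rate. For that GFP, treating this phase as folding gives about 0.02 min⁻¹, around eight times below the next phase. The match makes maturation the likely explanation, so your proposed ranking risks selecting for slow chromophore chemistry.

First, set up two tubes per variant in pH 8.0 buffer containing 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol. Put 50 µM protein in one, and 5 µM protein with 5 mM dithionite in the other. Heat both for 10 minutes at 95 °C. Dithionite reduces the chromophore, so the second tube will report oxidation, the bottleneck in maturation. Don't share one reference among colours, because their maturation rates span about tenfold.

Next, dilute everything 100-fold into aerated buffer at 25 °C. Collect a point every 25 seconds, with plain buffer for background and undenatured protein for bleaching. Allow two hours, and extend any run that hasn't levelled off.

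Then fit each dithionite curve to F = A[1 − exp(−kt)], with amplitude A and rate k. Fit its partner to two and three such terms, letting the rates vary, and accept the simpler model if adequate.

Now compare the partner's slowest rate with k. If they differ, retain it as folding after looking for aggregation and drift. If they match and the phase is well resolved, record it separately as probable maturation, noting whether your yield includes it. With three terms, start from the faster amplitudes to get folding fractions A1/(A1 + A2) and A2/(A1 + A2). Maturation near 0.1 min⁻¹ can merge with folding, so leave any merged phase unassigned and mark that variant as unranked.

Finally, order the library for the ranked variant whose slowest remaining folding phase has the lowest rate.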